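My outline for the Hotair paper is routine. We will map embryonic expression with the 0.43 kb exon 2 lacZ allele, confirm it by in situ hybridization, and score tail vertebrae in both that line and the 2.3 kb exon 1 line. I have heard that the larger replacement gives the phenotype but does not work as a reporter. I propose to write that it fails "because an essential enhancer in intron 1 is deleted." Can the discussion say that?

State the reporter failure firmly, and remove the claim that an enhancer causes it. The alleles differ together in deletion size, retention of intron 1, the lacZ junction and the distance from promoter to cassette. Comparing them cannot single out any one of these, and your planned experiments will not separate them either.

I suggest this wording: "Both alleles produce the same tail vertebra phenotype, but only the exon 2 replacement faithfully reports embryonic Hotair expression. The larger deletion may remove regulatory or splicing elements. Alternatively, that construct or line may have a fault of its own, such as a poorly translated junction."

Carry the same care into your advice to readers. Recommend the exon 2 design in its entirety, without implying that restoring intron 1 alone would rescue staining. Avoid a general warning against exon 1 replacements, since they stain specifically at many other mouse lncRNA genes.

The experiments themselves use each line for a job it can do. Run them as outlined and substitute the wording above.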